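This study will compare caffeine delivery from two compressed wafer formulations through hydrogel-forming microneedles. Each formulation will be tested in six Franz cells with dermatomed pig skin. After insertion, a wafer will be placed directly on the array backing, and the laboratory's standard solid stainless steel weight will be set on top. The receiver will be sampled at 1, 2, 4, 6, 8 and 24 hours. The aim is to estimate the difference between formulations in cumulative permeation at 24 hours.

The choice of restraint needs special attention when an array is fed from a liquid. A solid weight then obstructs the supply, and a light, loose basket substituted under PEG 400 can leave arrays displaced and unswollen, producing zeros among good replicates. An open grid clamped over a spacer is one way to handle that case. Here the caffeine is in a solid wafer already touching the backing, and no liquid must pass the restraint. The standard weight is appropriate, and the study will proceed as follows.

1. We will distribute skin from each animal evenly between formulations, assign cells at random within each animal, and use the same insertion procedure and weight throughout.

2. We will measure caffeine by HPLC against standards prepared in receiver medium, replacing each withdrawn sample with an equal volume of fresh medium.

3. We will calculate the cumulative amount at each time as the current concentration multiplied by the receiver volume, plus the amounts removed in all earlier samples. We will express this per unit array area and as a percentage of the wafer's dose.

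4. On dismantling, we will record the condition of the skin, wafer and needles, including whether the needles are embedded. Cells with a leak, torn skin or a dislodged array will be reported as technical failures. A low value alone will not justify exclusion.

5. We will plot every cell's time course and give the mean and standard deviation for each formulation.

6. We will estimate the difference at 24 hours, with its 95% confidence interval, from a linear model containing formulation and animal. If any cells are excluded, we will also show the result with them included.

All twelve cells will be run under the conventional steel weight, with no additional restraint pilot.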